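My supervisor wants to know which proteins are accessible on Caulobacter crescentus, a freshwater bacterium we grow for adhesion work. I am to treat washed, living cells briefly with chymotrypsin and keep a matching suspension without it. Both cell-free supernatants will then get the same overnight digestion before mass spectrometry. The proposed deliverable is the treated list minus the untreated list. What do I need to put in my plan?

I need evidence that the untreated list represents the secreted background. With trypsin and live Salmonella enterica, secreted proteins such as FlgM are found in the treated sample yet escape detection in the digested control. I am changing both organism and enzyme, so I cannot predict my outcome from that. If it carries over, though, I would hand in secreted proteins as surface hits without having located them.

So I will choose markers beforehand from proteins known to be secreted by our strain. Both suspensions will come from one washed culture, and I will inspect ribosomal proteins and elongation factor Tu for lysis. Before subtracting, I will compare each marker across the pair.

Comparable recovery lets me use the control normally for that protein. No markers in either sample means I must first verify that our cells secrete them. Markers appearing only with chymotrypsin mean that subtraction cannot settle location, and I will report them as showing protease-dependent recovery. I will schedule antibody labelling of intact cells for the leading candidates and base the surface assignments on that.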